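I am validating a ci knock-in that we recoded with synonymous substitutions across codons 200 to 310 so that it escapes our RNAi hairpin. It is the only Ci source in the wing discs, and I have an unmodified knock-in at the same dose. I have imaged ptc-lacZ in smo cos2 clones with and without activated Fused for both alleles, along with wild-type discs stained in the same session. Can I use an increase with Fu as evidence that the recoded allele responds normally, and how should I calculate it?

Yes, that reading is appropriate. Clones lacking Cos2 become misleading when the Ci protein has lost a cluster of Fu sites, because activated Fu can then lower activity or leave it unchanged. Your edits span the codons for S218 and S286/T294, but they are synonymous. The protein keeps every site, so expect the strong stimulation that wild-type Ci shows in this background, roughly a doubling.

Go ahead with the images you have. Divide each clone's ptc-lacZ intensity by the anterior-posterior border intensity of the wild-type discs from that session. For each allele, subtract mean activity without Fu from mean activity with Fu. Then compare the two increases, reporting a confidence interval for their difference.

The unmodified allele should rise, which confirms that the kinase is working in these clones. A similar rise for the recoded allele supports a normal Fu response in this assay. If its signal is weaker overall, stain full-length Ci, since recoding can affect expression. You do not need additional backgrounds to interpret this comparison.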